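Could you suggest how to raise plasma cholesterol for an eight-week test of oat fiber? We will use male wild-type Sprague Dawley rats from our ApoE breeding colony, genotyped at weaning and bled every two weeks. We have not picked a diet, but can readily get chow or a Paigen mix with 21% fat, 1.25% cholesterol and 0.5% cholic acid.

With a heavy dietary load, I first ask whether the recipients can dispose of it, because intake that outruns removal can build to harmful levels. That is probably why this mix can kill ApoE knockout rats within two weeks, apparently through pulmonary edema. Reports are mixed, so anyone feeding knockouts long term should use chow or check survival on a milder diet first.

That danger depends on defective clearance, however. Although your animals come from an ApoE colony, they are confirmed wild type, and such rats tolerate the formula for about four months, twice your study's length.

Use the Paigen mix. Take baseline blood, randomize the rats to diet with or without oat fiber, record food intake, and compare cholesterol under your routine welfare checks.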